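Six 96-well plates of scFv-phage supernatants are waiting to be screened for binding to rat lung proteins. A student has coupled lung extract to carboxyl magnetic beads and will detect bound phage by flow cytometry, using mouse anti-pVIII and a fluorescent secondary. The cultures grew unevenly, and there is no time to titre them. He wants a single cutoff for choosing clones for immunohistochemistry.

**Question 1. Why might washing away free phage before staining mislead him?**

Washing leaves some nonspecifically attached phage behind, and anti-pVIII labels them too. A productive culture can therefore cross his cutoff without recognising any lung protein.

**Question 2. What should he do instead, and why?**

After binding overnight at 4°C, he should add anti-pVIII at 1 µg/mL without spinning, washing or changing buffer. He then shakes for one hour at room temperature, pellets the beads, washes once in PBS and applies the secondary. The likely, though unproven, explanation is that free phage capture surplus antibody and carry it off in the wash. Background can stay low across titres while binders remain detectable.

**Question 3. How can he check the approach and set his cutoff?**

Because the evidence is limited to one system, he should test phage lacking scFv at 10^8 to 10^10/mL with and without the early wash, and choose the steadier background. A known binder will reveal any serious dimming. Twice the control series' average fluorescence is a reasonable, arbitrary cutoff for candidates to confirm on tissue.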